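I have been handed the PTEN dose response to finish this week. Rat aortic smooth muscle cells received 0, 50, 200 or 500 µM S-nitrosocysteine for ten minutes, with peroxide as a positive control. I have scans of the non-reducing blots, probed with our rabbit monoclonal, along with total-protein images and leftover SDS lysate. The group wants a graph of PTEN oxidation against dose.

My instinct is to calculate oxidized/(oxidized + reduced), but that requires the antibody to see both forms equally. S-nitrosocysteine can produce a form that a monoclonal barely detects, so the ratio could read far too low, however good the peroxide lane looks.

I should measure how much reduced band disappears. I will divide that band by its lane's total-protein stain to get R, then plot 100 × (1 − R_dose/R_untreated). Summed PTEN cannot be my denominator, since it would shrink too.

Next I need to know whether any missing protein is still there. I will remove any excess alkylator and split every lysate into vehicle, 20 mM ascorbate and 20 mM DTT. After 30 minutes at 25°C in the dark, I will quench with non-reducing buffer containing 100 mM maleimide and run them together. DTT should bring all doses to one level. If ascorbate restores nothing, yet works on a known S-nitrosothiol, that favors a disulfide.

Epitope masking is only an inference, so I will label the axis "percent loss of reduced PTEN."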